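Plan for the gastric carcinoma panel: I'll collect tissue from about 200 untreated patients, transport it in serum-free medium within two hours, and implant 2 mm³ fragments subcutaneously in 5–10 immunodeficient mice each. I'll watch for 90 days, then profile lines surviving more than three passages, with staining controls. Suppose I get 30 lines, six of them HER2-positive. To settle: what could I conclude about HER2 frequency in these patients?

A xenograft line exists only if the tumour survives transfer, recruits a blood supply under mouse skin, grows within 90 days and keeps growing through passage. That filter is not random. It tends to favour fast-growing, cell-rich tumours, and diffuse gastric cancers with scattered cells in abundant stroma generally take poorly. HER2 positivity is commoner in intestinal-type tumours, and HER2 signalling itself drives growth, so engraftment could well be linked to the very marker being counted.

Would that be enough to matter? Only 30 of 200 tumours, or 15%, get through, leaving plenty of room for bias. As an illustration, if 20 patients were HER2-positive and their tumours took at 30%, while the other 180 took at about 13%, I would get exactly this panel from a true frequency of 10%. Staining controls confirm that the lines are scored correctly, but say nothing about the 170 tumours that are missing.

So I could conclude that 20% of the established lines are HER2-positive, but I could not use that as the frequency in the patients. Enrichment is plausible, and its size cannot be recovered from the lines alone.

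To get the patient frequency, fix a piece of every original tumour at collection and score all 200 by HER2 immunohistochemistry, with in situ hybridisation for equivocal cases. Comparing take rates between positive and negative tumours will then show how much the mice selected.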